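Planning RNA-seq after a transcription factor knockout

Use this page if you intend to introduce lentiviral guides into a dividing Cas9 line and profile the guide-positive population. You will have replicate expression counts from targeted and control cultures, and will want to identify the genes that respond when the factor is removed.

1. Schedule collection for day 4, because longer culture can cost you targets. The Gata3 knockout response in mouse Hoxb8-FL progenitors, evident on days 3–5, is lost from day 7.
2. Bring essential genes forward to precede cell death. Day 2 is one usable choice.
3. Before trusting a late date, compare early and late sorts of one culture against time-matched safe-locus controls. Findings are mixed across labs, and how widely signatures fade is not established.
4. Switch only if the response persists at full strength. Otherwise, collect early.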